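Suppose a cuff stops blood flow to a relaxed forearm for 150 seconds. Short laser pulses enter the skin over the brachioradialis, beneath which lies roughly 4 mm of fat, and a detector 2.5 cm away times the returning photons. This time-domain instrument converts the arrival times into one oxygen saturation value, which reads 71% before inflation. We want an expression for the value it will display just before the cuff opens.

Trapped blood loses oxygen roughly steadily at first, so S(t) = S(0) − rt. However, the photons cross skin, fat and muscle, and an algorithm reduces that mixture to one number. Thus r depends on the instrument, and neither muscle oxygen consumption nor penetration depth fixes it.

Take r from comparable time-domain recordings, which means about 4 points per minute. Then S(2.5 minutes) = 71 − 4 × 2.5 = 61%. A clinical continuous-wave rate could more than double the predicted drop. This coefficient is provisional, so refit it over your own first minute of occlusion.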